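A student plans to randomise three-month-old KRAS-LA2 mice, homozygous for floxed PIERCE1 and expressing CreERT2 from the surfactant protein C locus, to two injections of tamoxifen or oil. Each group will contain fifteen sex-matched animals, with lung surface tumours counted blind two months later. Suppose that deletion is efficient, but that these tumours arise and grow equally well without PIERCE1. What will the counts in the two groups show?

Each counted tumour begins when the latent KRAS-LA2 allele recombines spontaneously into its active form. This requires no Cre, so tamoxifen does not initiate tumours as it would with a lox-stop-lox allele. By three months both groups already carry many lesions, distributed between them by randomisation.

Tamoxifen then deletes PIERCE1 in surfactant protein C-expressing cells, including much of the tumour population. Some cells may escape deletion, and some in the oil group may recombine through leaky CreERT2. Neither matters here, because cells with and without PIERCE1 form tumours equally well.

Over the next two months, a lesion can grow, stall or regress. Tamoxifen itself, or transient DNA damage from active Cre, could shift those fates in the treated group alone. To change the count appreciably, however, two injections would have to eliminate a substantial share of established lesions or keep them below visible size for weeks. A brief disturbance is much more likely than such a lasting effect.

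At harvest, deep and tiny lesions are missed, and neighbouring tumours may merge and be counted as one. The surface count therefore understates the total, but with equal growth these losses should be alike in both groups.

Both groups should show multiple surface tumours, with similar mean counts and overlapping distributions, differing only by ordinary variation between mice. That result would correctly indicate that deleting PIERCE1 at three months has no detectable effect on surface tumour number at five months.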